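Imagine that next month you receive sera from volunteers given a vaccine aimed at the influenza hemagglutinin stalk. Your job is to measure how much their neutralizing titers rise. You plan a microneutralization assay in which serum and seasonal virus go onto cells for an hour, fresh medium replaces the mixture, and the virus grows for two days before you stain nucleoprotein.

Ask yourselves what is in that fresh medium. In focus assays on MDCK-SIAT1 cells, there is a stalk monoclonal that looks about 3- to 17-fold weaker against some viruses once you remove it after adsorption. Polyclonal sera may or may not follow suit, but your medium change could hide a response.

So put each serum dilution back into the replacement medium, and run a few sera with plain medium alongside to measure the difference. Your titer may now include blocked spread, so describe it as growth inhibition. Use that continuous format for both visits.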